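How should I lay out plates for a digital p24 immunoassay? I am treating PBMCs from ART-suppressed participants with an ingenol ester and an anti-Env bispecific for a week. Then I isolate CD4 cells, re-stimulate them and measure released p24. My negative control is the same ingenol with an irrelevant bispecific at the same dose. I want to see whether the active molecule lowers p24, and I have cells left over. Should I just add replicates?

Spend those cells on two more pretreatments for every participant: vehicle and ingenol alone. PKC agonists can by themselves blunt the later response in some people, leaving your bispecific little to reduce. More replicates of your present arms cannot distinguish that from an inactive molecule. The evidence is slim and comes from RNA, so these arms also check whether it happens with p24.

Replicate all four conditions, keep antiretrovirals on, and re-stimulate equal viable CD4 counts for three days. Divide ingenol-only p24 by vehicle p24. Flag anyone whose decrease exceeds replicate variation, settling the criterion before opening the active-arm results.

Your irrelevant control should resemble ingenol alone; otherwise, suspect target-independent CD3 activity. It also needs room to fall before reaching the quantification limit. Then calculate 100 × (1 − active/control) from medians and use a rank test.

Show all participants together and split by flag, without discarding any. No reduction in a flagged participant is inconclusive, so enroll extra people. Remember also that less p24 does not by itself demonstrate cell death.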